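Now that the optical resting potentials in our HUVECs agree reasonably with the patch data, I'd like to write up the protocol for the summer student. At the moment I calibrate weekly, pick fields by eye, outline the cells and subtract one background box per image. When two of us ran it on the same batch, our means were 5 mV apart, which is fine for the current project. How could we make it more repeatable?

I would standardize field selection and outlining first, since those are where two people most easily differ. Your method is already working, so the aim is mainly to turn your judgment into rules the student can follow.

1. Choose fields by position. Use five to ten preset locations per dish, away from the edge, and focus in transmitted light so that brightness cannot influence the choice.

2. Define which cells count. Measure every cell that meets written criteria, such as being fully in frame, unsaturated and above a fixed minimum signal. Include pictures of accepted and rejected cells.

3. Outline consistently. Specify the same region for calibration and measurement, and draw on an intensity image with the voltage values hidden. If you use a 480/400 nm GFP sensor, trace a thin membrane band at 480 nm and apply it to both channels, since internal sensor can be bright only at 400 nm and make whole cells read variably too depolarized. Otherwise, match whatever you validated against patch. Save the outlines. A Fiji macro or Cellpose is worthwhile if there will be hundreds of cells.

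4. Use the median of three to five cell-free background boxes, so that one badly placed box matters less. For confluent monolayers, prepare a cell-free area beforehand.

5. Fix the conditions. State exposure, illumination, warm-up time, buffer, temperature and equilibration time. Set a passage range and confluence too, as both can affect HUVEC potentials.

6. Keep the weekly calibration, and add a reference slide image each session. Recalibrate early if it moves outside its usual range or the optics are changed.

7. Average by dish, and aim for at least three independent cultures per condition.

Before writing it up, have both of you analyze the same saved images. If the 5 mV gap persists, concentrate on cell selection, outlines and background. If it disappears, it came from field choice, handling or ordinary variation between dishes.

Keep those images as a training set, and ask the student to match your mean within about 3 mV before collecting data. Run the finished protocol on your patch comparison images as well, to confirm that the new rules preserve the agreement.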